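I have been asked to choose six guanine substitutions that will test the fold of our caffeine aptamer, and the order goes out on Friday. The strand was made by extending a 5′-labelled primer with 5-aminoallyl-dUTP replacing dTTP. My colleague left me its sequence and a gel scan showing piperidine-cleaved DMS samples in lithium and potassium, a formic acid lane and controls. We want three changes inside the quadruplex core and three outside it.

A rushed list could have us mutating core guanines as our supposedly harmless controls. Aminoallyl-dU, which I will call X, cleaves in both the acid and DMS reactions. If I skip it like thymine, every X band I climb past pushes my later DMS assignments one guanine toward the 3′ end. An X beside a protected tract could also pass for an exposed G.

So the numbering comes before the order. I will write out A+G+X for the acid lane and G+X for the DMS lanes, anchor on a recognisable cluster, and check that the resolved band counts agree. The sequence must tell me which shared bands are X.

Then I will subtract background, normalise to lane totals, and calculate 1 − (potassium / lithium) for true guanines only. High scores supply my core candidates, and low scores supply the controls.

Evidence for X cleavage is limited, and I cannot predict its strength. If any choice rests on a doubtful band, I will first probe a thymine version, where X bands should disappear.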